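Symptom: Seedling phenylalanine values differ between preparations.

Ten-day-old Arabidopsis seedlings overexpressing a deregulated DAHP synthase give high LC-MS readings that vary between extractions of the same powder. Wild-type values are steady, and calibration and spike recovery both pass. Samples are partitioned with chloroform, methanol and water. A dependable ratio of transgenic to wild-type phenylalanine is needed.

The likely cause is accumulated arogenate turning into phenylalanine in the unbuffered extract, which can inflate readings severalfold. Spike recovery detects only losses, and averaging preserves the bias.

Start again from powder, substituting cold 1% 2-amino-2-methyl-1-propanol, pH 10, for the water. After freeze-drying, keep the sample alkaline in 80% methanol containing 1 mM NaOH. Arogenate generates phenylalanine ions during detection as well, so separate them by zwitterionic HILIC and exclude the peak eluting after the phenylalanine standard. Lower phenylalanine and higher arogenate than in a parallel water preparation confirm the diagnosis.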